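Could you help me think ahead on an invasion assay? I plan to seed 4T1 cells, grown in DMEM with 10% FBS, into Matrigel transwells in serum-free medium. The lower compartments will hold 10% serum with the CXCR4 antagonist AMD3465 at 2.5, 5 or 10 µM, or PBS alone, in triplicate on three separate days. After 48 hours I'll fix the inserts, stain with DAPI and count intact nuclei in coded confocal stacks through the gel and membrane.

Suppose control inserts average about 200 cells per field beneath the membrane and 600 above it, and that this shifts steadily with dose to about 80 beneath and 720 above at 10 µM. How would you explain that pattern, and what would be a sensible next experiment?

The obvious reading is that AMD3465 inhibits invasion in a dose-dependent way, with the share of cells crossing the membrane falling from 25% to 10%.

Over 48 hours, a drug that killed cells or slowed division could also leave fewer underneath. That would lower the total count, though, and yours is about 800 intact nuclei per field in both control and 10 µM inserts. The 120 missing below are matched by 120 extra above. Explaining a 60% drop through cell loss or slower growth would require a clear shortfall, and there is none.

A sensible next experiment is to repeat the dose series in CXCR4-knockout and control 4T1 cells. If the drug acts through that receptor, knockout should reduce invasion and leave little further response to AMD3465. Running uncoated inserts alongside would show whether the effect is on migration generally or on passage through matrix.

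The straightforward interpretation holds: just as many cells are present, but fewer of them invade.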